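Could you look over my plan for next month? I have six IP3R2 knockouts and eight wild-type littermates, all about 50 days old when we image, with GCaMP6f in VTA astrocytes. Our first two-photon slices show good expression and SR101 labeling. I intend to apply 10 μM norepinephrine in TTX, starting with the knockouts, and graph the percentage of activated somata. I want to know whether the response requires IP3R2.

Start with the wild types instead. Your concentration may activate virtually all their somata, but this varies between labs, nobody knows why, and quadrupling it does not guarantee a response. If nothing happens, try hippocampal astrocytes to check your drug and imaging. Quiet knockouts mean little until wild-type VTA works in your hands.

I would also change the graph. Around 90% of knockout somata could cross threshold, leaving you with two similar bars despite very different signals.

Pick cells at 820 nm so that activity cannot influence selection. Switch to 920 nm for three baselines and a three-minute application. Express fluorescence as (F − F0)/F0, holding F0 at its pre-drug mean. Use the 60 seconds after the field average climbs two standard deviations above baseline.

Make maximum amplitude and integrated area your main outcomes, and show traces beside them. Be prepared for big oscillations in controls and a lasting elevation about two thirds lower in knockouts. That expectation has little independent support, so check it in your first littermate pairs.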